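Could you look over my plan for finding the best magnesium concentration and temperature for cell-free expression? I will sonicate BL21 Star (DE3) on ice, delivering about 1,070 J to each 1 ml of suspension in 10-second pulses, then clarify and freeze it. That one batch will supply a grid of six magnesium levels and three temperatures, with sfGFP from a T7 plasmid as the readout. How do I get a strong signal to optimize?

Before freezing, incubate the clarified lysate at 37°C for 1 hour, spin it at 12,000 RCF for 10 minutes at 4°C, and keep the supernatant. This run-off is usually skipped for your strain, but 1,070 J/ml is over-sonication, and such extract makes more protein with it. Otherwise you would be tuning a needlessly weak extract. It may not restore everything lost, so if you can change the setting, use about 540 J/ml without run-off. If you can't, do the run-off, and run the whole grid on that treated batch.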